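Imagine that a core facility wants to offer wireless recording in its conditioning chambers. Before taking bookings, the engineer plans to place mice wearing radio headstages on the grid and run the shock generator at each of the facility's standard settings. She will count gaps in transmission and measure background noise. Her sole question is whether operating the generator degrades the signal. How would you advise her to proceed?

She should go ahead and measure gaps and noise in the ordinary way. Have her record with the generator off, then at each setting, with the antenna fixed and every pulse time-stamped. She divides missing recording time by total time to get the dropout fraction, and compares noise amplitude and spectra across windows of equal duration. Each mouse serves as its own reference.

Now, some of you will remember that a transmitter can leave a mouse sitting with its head tipped over and the device against the wall. You're right, and when that happens, resting and freezing look alike. An investigator who wants to read fear from stillness has to check posture and mobility with and without the hardware, and may end up needing a second cohort.

But look at what our engineer is asking. She wants to know whether the signal arrives intact. At no point in her calculation does she classify an animal as freezing, and a resting mouse transmits perfectly useful test data. So we tell her to keep the headstages on and run her interference test as designed.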